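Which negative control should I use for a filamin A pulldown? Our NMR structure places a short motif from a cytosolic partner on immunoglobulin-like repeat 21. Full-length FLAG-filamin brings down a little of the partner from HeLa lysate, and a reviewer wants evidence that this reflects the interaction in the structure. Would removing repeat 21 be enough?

Most people would start with that deletion, but it could strengthen your band. Filamin has several similar motif-binding repeats, some masked by their neighbours. Wild-type may therefore be a low baseline, and removing or destabilising repeat 21 could expose more binding than it takes away.

Use a partner lacking the motif as your negative control. Test it and the intact partner against both filamins, normalising to captured bait. A gain is not guaranteed, so check isolated repeats too. If others bind, a stronger deletion band supports extra sites without contradicting your structure.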